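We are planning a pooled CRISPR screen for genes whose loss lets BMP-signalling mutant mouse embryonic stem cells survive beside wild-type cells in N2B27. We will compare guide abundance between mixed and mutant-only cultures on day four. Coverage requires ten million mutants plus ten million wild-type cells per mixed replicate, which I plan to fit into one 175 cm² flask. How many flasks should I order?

Allow about six per mixed replicate, giving roughly 20,000 cells/cm², and seed mutant-only controls equally thinly. One packed flask could remove your selection. Killing depends on external proline suppressing the mutants' survival response through ATF4, and dense cultures probably deplete it, leaving protective knockouts little advantage. Feed daily with medium containing 0.2 mM proline. Since labs report inconsistent density effects, first test that density, half and double. Scale up whichever maximises 1 − (mutant fold expansion with wild type / mutant fold expansion without) while the controls grow well.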